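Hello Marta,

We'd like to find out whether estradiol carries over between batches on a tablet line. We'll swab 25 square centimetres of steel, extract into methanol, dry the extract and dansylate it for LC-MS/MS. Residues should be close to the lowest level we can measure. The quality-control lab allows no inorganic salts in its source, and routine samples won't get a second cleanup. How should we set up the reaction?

Hello Dev,

Excluding salts removes the customary buffer, so something else must drive a reaction that sets your sensitivity. In that position people reach for the best-known catalyst, yet success with one class of reagent doesn't guarantee a good yield with another, and whatever isn't converted goes unseen.

Here the tempting choice is DMAP. It does promote estradiol's reaction with an activated aryl fluoride, but gives only about 70% of the carbonate yield with dansyl chloride, and 40% with pyridine-3-sulfonyl chloride. A faint residue could drop out of view, and the surface would look cleaner than it is.

For sulfonyl chlorides, pick quinuclidine, which performs as well as carbonate. Add dansyl chloride and quinuclidine free base in acetonitrile to the dried extract, with enough base to neutralize the HCl formed. Begin with 15 minutes at 60 °C, and vary base concentration and time on spiked swabs until the signal levels off. During development, confirm that absolute areas match a carbonate benchmark, with both sets desalted in the same way.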